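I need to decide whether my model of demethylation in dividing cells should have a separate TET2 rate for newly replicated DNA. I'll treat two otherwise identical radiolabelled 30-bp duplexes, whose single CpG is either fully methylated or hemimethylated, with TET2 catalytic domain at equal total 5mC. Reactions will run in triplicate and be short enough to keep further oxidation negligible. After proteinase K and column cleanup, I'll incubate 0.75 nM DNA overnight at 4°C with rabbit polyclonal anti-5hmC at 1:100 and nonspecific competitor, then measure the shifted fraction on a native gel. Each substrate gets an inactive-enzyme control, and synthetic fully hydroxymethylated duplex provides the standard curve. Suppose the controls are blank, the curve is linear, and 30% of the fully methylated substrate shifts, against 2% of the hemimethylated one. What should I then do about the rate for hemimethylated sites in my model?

Thirty percent against 2% looks like a fifteenfold preference, but the gel counts duplexes, and a fully methylated duplex has two targets. If oxidation is independent and any 5hmC produces a shift, 30% corresponds to about 16% per cytosine. That still leaves eightfold. The blank controls exclude antibody binding to unreacted DNA, and the short reactions exclude loss of signal to further oxidation.

But does any 5hmC produce a shift? My standard carries two per duplex. The fully methylated substrate can acquire two, whereas the hemimethylated one can never have more than one. A second mark could let the antibody rebind more readily, recruit another antibody or otherwise stabilise the complex. With so little DNA, competitor present and a gel run during which complexes can dissociate, singly marked molecules might mostly run as free DNA. Overnight incubation doesn't prevent that loss, and the linear curve only shows that I can count doubly marked molecules.

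Could this explain the whole difference? If only doubles shifted efficiently, independent oxidation of about 55% of the methylcytosines would give 30% doubles. The hemimethylated substrate could be equally oxidised and show 2% if only about one single in thirty survived as a complex. That conversion is high for my short reactions, but less would be needed if TET2 tends to oxidise both strands in succession. The antibody might also recognise 5hmC differently opposite 5mC and opposite plain C. So a real preference remains possible, but I am confident these numbers cannot separate it from detection bias, and triplicates would simply reproduce that bias.

I won't add a separate rate on this evidence. The model keeps one provisional rate per 5mC while I repeat the reactions as a short time course with unlabelled duplexes, digest them to nucleosides and measure 5hmC and 5mC by mass spectrometry. Hemimethylated sites get their own parameter only if the initial rates differ there.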